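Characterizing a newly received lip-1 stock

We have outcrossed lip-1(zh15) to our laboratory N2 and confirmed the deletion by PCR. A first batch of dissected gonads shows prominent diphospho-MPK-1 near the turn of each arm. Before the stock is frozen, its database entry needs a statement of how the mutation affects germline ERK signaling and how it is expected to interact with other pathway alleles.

The usual shortcut is to enter "hyperactive" because a proposed phosphatase is missing and staining is bright. Yet rskn-1 mutants also have bright loops, and they suppress activated Ras and enhance weak mpk-1. For zh15 itself, laboratories report conflicting staining, for unknown reasons.

1. Tag mutant and N2 gonads with different marker antibodies, then stain and mount them together. Set exposure on N2, so that handling cannot create a difference.

2. Record early pachytene, midpachytene, loop and proximal oocyte intensities. Keep them separate, because Ras-driven small oocytes are traced to the first region.

3. Measure the output you intend to describe. Oocyte growth and damage-induced apoptosis need not follow overall staining.

4. Introduce weak mpk-1 and, separately, activated let-60, because these crosses establish direction. Relieving the former and aggravating the latter supports increased output, while the converse supports a decrease. Note whether weak mpk-1 rescues any lip-1 defect.

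5. Compare all strains at 20 and 25 °C, since even nulls can respond to temperature.

6. Corroborate with phospho-HTP-1, which reports substrate phosphorylation, and enter the region, output and temperature beside your conclusion.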